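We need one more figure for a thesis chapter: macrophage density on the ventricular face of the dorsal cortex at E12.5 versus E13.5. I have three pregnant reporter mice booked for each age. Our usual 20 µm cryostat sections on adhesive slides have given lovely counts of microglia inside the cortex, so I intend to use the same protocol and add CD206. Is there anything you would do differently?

Yes. Your microglia stay put because tissue surrounds them. Surface macrophages lack that support, and cryostat preparations lose them or scatter them onto the slide. For counts near the living values, do the following.

1. Stage each embryo carefully, as density falls sharply over this interval.
2. Fix in 4% paraformaldehyde and set the brain in agarose, ventricles unopened.
3. Prepare 500 µm vibratome slices.
4. Above all, recoat each slice with drops of agarose straight away, sparing it extra rinses. Let it set beneath a coverslip, then remove that.
5. Incubate the coated slices with CD206 and ZO-1 antibodies for one to three days.
6. Count attached cells per surface area by confocal, excluding cut faces and unevenly stained depths. Log loose cells separately.

Start with 2–3% low-melting agarose around 37°C, and tune the gel, fixation and incubations on spare embryos. The method has not been widely tested, so at both ages check that reporter cells visible before staining are still in place afterwards.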